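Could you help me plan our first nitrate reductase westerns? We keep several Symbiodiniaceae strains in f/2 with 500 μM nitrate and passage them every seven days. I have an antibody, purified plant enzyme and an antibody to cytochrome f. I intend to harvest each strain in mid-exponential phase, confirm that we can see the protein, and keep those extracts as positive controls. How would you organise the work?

Build in a starvation and refeeding step. Symbiodiniaceae on your schedule can be growing well yet show hardly any nitrate reductase (NR), so an empty lane from those flasks would not establish a faulty western or a lack of nitrate assimilation.

Both the poor routine signal and the remedy are established for *Breviolum minutum* SSB01 and *Symbiodinium microadriaticum* RSStyP-A. With either of those, omit the untreated halves below. Other strains may differ, so give them the whole procedure.

1. Divide each of three cultures in two, and maintain one half as usual.
2. Transfer the other half to nitrogen-free f/2 for four days.
3. Give the starved cells 500 μM nitrate under 150 μmol photons per square metre per second, with no ammonium. In *B. minutum*, darkness reduces the signal, and an equal mix of ammonium and nitrate barely raises NR at all.
4. Harvest treated and untreated halves together, three and six hours after feeding. Leave the cells in nitrate until then, because *B. minutum* loses the band within six hours of its removal.
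5. Run equal amounts of protein, include your purified enzyme, and probe for NR and cytochrome f.

Read the controls first. If either fails, fix the assay, because scarce NR in the algae cannot account for that.

Then look near 110 kDa. Where routine halves repeatedly give a clear band, you can use that strain without starvation. Where both halves are blank, you have no answer yet, and should review the blot, extraction, antibody and induction conditions. Where only the refed halves give clear bands, you have learned how to obtain the signal, although not why routine cells lack it. For those strains, make freshly induced cells your standard positive control.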